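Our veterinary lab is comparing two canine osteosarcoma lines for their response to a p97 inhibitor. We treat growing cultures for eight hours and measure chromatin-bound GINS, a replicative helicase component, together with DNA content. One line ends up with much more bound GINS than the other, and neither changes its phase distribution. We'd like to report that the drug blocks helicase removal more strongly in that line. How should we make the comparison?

Eight hours of p97 inhibition could have nearly halted either line without changing its distribution, because slowing all phases equally preserves their proportions. GINS remains at stalled forks, so your difference might reflect unequal stalling. This behaviour is known from human cultures and needs checking in dog cells.

For each line, label with 10 µM EdU for 20–30 minutes ahead of treatment. Save a baseline dish, wash, and add inhibitor or vehicle. Harvest at four hours, eight hours, and when that line's controls finish replication. Stain for DNA, EdU and phospho-histone H3.

Track undivided labelled cells using (mean DNA signal − G1 peak)/(G2 peak − G1 peak), which should move from approximately 0.5 towards 1 in vehicle. Compare each line with its own control, including entry into 4N and G1, mitotic fraction, and synthesis from a separate endpoint pulse.

Rank unloading by G2 GINS only if both lines progress and synthesise normally. Otherwise, report the delay and describe the signal as potentially including stalled helicases.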